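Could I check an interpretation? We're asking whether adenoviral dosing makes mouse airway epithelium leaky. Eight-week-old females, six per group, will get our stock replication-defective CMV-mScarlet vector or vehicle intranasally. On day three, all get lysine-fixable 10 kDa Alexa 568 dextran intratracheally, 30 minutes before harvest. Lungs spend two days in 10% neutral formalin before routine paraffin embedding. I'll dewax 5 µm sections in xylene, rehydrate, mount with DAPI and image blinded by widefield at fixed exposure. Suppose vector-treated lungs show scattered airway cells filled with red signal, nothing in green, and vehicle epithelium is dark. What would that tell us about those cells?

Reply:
To call those cells leaky, you need the red signal to be dextran, so consider what else could produce it. Formalin-fixed, inflamed lung can be autofluorescent, but that emission is broad and should appear in green too. Your empty green channel makes it unlikely. Uneven instillation could give patchy labelling, but it shouldn't sort neatly by treatment across six mice per group, and lysine-fixable dextran should be retained equally well in both.

The vector is harder to dismiss. It encodes mScarlet, whose excitation and emission overlap those of Alexa 568 so closely that ordinary widefield filters won't separate them. By day three, CMV-driven expression should give scattered airway cells filled with red protein, with nothing in green and nothing in vehicle animals. That is exactly your predicted picture, without any change in permeability.

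You may be counting on paraffin processing to extinguish the protein. That expectation comes largely from GFP and from the difficulty of keeping enough signal for good imaging. It doesn't guarantee that a different, very bright protein expressed from many vector copies goes completely dark. Formalin, alcohols, xylene and hot wax may remove much of the fluorescence, but the protein remains crosslinked in place, and a small fraction still folded after rehydration could stand out against dark epithelium. Labs differ on whether reporter fluorescence outlasts this processing, so I can't say how much will survive, and neither blinding nor your vehicle group tests it.

Even confirmed dextran inside a cell would indicate membrane damage or uptake by that cell. Leaking junctions should instead put tracer between cells and beneath the epithelium, so that is the distribution that would support a paracellular defect.

I would read your result as showing cells that may simply be transduced, with their permeability still unknown, and I am confident this design cannot distinguish the two. Before dosing, switch to a fixable far-red dextran such as Alexa 647, and process a couple of vector-treated lungs without dextran identically to confirm that the tracer channel stays dark.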